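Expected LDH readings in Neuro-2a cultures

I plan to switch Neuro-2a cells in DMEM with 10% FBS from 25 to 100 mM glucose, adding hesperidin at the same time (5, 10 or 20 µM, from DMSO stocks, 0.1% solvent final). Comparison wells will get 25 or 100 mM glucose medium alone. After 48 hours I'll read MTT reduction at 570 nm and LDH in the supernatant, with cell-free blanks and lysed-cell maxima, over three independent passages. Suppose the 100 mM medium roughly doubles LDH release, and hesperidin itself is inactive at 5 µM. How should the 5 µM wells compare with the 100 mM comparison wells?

The 5 µM wells should show about the same LDH release as the 100 mM comparison wells, roughly twice the 25 mM level, with similar MTT readings too.

Both sets receive the same glucose and osmotic load for 48 hours, and the hesperidin is inactive at this dose. The remaining difference is the 0.1% DMSO, about 14 mM, which only the treated wells receive. To shift the comparison, it would have to injure or protect the cells appreciably. Neuro-2a cells generally tolerate that concentration well, and DMSO crosses membranes readily, so it adds little sustained osmotic stress. Any effect should fall within the ordinary scatter across your three passages.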